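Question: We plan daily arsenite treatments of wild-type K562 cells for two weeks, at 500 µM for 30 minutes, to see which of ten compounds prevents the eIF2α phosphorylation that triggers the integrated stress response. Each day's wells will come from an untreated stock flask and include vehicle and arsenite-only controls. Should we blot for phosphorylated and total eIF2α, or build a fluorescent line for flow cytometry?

Best answer: Day-to-day drift would be most people's concern, but your daily controls cover it.

Two weeks of treatments does sound like chronic stress. Cells that live with a mild stress, as some stable knockouts do, can show normal phospho-eIF2α, CHOP and ATF4 target transcripts despite increased ATF4 translation, probably because they adapt. That would call for a translation reporter.

But adaptation requires the same cells, or their descendants, to carry the exposure forward. Yours come from an untreated flask, so even the last day's cells meet arsenite for the first time, and at a hefty dose. Go with the blots. Lyse at 30 minutes, normalize phosphorylated to total eIF2α, and compare each compound with that day's controls.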